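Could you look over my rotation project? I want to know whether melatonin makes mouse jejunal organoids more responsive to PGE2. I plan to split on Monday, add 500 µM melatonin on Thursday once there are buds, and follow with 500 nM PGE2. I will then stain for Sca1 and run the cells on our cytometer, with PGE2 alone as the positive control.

You would wrongly conclude that melatonin does nothing, and your positive control would look reassuring. Thursday is Day 3, when PGE2 still induces Sca1 but melatonin no longer boosts it. Added on Day 1, melatonin does boost it, perhaps because it can only prolong an early burst of YAP activity.

Move the pretreatment to Tuesday. Run vehicle, melatonin, PGE2 and the combination on that same schedule, because age itself changes the PGE2 response. Subtract vehicle from each Sca1+ fraction, and report enhancement if the combination beats the sum of the single treatments.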